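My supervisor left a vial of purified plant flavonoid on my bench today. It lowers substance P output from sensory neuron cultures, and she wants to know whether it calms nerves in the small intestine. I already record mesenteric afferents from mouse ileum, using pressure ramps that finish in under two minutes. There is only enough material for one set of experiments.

My instinct is to reuse my quick ramps, but in colon these show no detectable substance P component, so I could miss real activity. Lengthy, intense distension makes about a third of colonic firing peptide-dependent.

I will take two 40 mmHg references, treat, and fill towards 120 mmHg over roughly 10 minutes, starting pilots at 1 mL/h. I will scale evoked firing to the second reference's peak increase and compare against vehicle.

Even the colonic evidence is slim, so I will first check that ileum tolerates this and that aprepitant reduces its response.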